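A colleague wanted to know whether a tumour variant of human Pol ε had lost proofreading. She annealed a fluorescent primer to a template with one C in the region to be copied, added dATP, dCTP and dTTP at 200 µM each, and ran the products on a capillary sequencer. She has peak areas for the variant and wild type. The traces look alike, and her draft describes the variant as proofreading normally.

Her conclusion does not follow, because this template can hide even a complete loss of proofreading. Without dGTP, wild-type Pol ε passes C about as readily as exonuclease-dead enzyme, mostly by inserting A. New flanking bases or less dNTP are unlikely to separate them. She needs to change the test base.

1. Make templates with a single A, G or T in the copied region, and omit dTTP, dCTP or dATP respectively. Keep C only as an extra test for strong mutators such as P286R.
2. Supply the remaining dNTPs at 200 µM each, since physiological levels can erase the difference.
3. Match wild-type, variant and exonuclease-dead enzymes by activity with all four dNTPs. Use a several-hundredfold excess of primer-template so that stalled products are rarely rebound.
4. Incubate at 37 °C and quench samples at one, two, three and four minutes.
5. From the peak areas, calculate percent bypass as 100 × full-length / (full-length + stalled), leaving out unextended primer.
6. Average the time points if products accumulate, ample primer remains and the percentage is steady. If it rises, use less enzyme or time.

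Should wild-type bypass remain high, she can test excision of a mismatched primer without dNTPs and try independent nucleotide and template batches. To identify the inserted base, she should extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII, heat off the template and sequence beside a four-dNTP control. G opposite C suggests stray dGTP or template carryover. A supports misincorporation, although deaminated template also gives A.

The evidence is limited and laboratories disagree, so she should first confirm that her two controls separate on each template. The result will be a relative ranking that cannot give cellular mutation rates. Even the hypermutator V411L need not exceed exonuclease-dead enzyme.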